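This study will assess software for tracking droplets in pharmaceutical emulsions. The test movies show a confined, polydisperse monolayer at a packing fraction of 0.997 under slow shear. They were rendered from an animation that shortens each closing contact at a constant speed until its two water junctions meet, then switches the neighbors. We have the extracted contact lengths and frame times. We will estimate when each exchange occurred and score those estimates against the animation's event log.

In real dense, confined emulsions, contacts can collapse suddenly with about one junction width still flat, so extrapolating their slow shrinkage predicts exchanges too late. Our movies, however, are generated with constant shrinkage all the way to junction contact, which excludes that behavior.

We will therefore use ordinary linear extrapolation. For each closing contact, we will fit flat length against time and take the zero crossing as the exchange time. We will report the mean and spread of the differences from the logged times, with no threshold correction.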